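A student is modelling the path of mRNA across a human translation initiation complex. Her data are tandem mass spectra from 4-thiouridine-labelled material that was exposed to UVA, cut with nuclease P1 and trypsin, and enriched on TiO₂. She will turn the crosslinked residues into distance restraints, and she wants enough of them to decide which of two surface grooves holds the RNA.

Which masses must she search before deriving restraints? She needs the expected monophosphate, +306.0253 Da, and the single-nucleotide diphosphate, +385.9916 Da.

Why could relying on P1 chemistry mislead her model? It predicts one phosphate per nucleotide, yet the diphosphate can be the commonest adduct, so contacts distinguishing the grooves could go missing. Evidence is sparse, so she should check its frequency herself.

What would place the extra phosphate on the nucleotide? The matches should withstand lambda phosphatase while ordinary phosphopeptides decline, and each site's fragments should show unphosphorylated serine, threonine and tyrosine.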